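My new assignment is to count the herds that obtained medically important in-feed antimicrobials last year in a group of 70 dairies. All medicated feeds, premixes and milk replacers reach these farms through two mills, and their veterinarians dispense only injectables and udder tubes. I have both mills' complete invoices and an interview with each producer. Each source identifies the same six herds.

Mill invoices capture only what mills sell. When veterinarians also sell premix, producers can forget to mention those short treatments, so invoices and interviews may agree while overlooking the same herds. In that setting I would treat the count as a minimum until I had clinic prescriptions and sales.

Here, though, the veterinarians sell nothing for feed or milk, and I hold the records of both suppliers. There is no second route to chase. I will count from the invoices, cite the interviews as confirmation, and report six of 70 herds.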